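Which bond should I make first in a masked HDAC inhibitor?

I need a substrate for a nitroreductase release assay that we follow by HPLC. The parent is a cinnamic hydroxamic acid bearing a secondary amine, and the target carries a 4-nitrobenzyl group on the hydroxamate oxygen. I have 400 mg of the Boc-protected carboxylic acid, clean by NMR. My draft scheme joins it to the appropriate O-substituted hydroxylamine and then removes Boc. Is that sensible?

Your mask is 4-nitrobenzyl, whose hydroxylamine is a serviceable reagent, so go ahead with your scheme.

The order needs changing when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl. That hydroxylamine is unstable, so one makes the N-protected hydroxamic acid first and alkylates it with the chloromethyl nitroimidazole, using sodium hydride in cold DMF. You have no such obstacle, and direct coupling fixes the attachment through oxygen from the outset.

1. Buy O-(4-nitrobenzyl)hydroxylamine hydrochloride. Alternatively, alkylate N-hydroxyphthalimide with 4-nitrobenzyl bromide and remove the phthaloyl group.
2. Dissolve a small portion of your acid in dry THF. Add PyBOP and triethylamine, followed by the hydroxylamine salt. Conventional starting amounts are 1.1 equivalents of PyBOP, 3 of base and 1.2 of the salt, which allows enough base to neutralize the hydrochloride.
3. Stir at room temperature until TLC or LC-MS shows that the acid has been consumed, overnight if necessary. The product should be 150 Da heavier than the carboxylic acid.
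4. Carry out an aqueous workup and purify by chromatography. Couplings of this kind generally give about 60–90%. If your trial portion behaves well, bring the rest through.
5. Cleave the Boc group with trifluoroacetic acid and triisopropylsilane in dichloromethane, allowing about an hour at room temperature. Purify the product by reversed-phase HPLC.
6. Record a carbon NMR spectrum and locate the oxygen-bound benzylic methylene. The compound should not give the ferric chloride color typical of a free hydroxamic acid.
7. Compare an analytical HPLC trace with that of the parent inhibitor. Any parent present at the start could be mistaken for enzymatic release, so include a time-zero sample and an enzyme-free control in your assay.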